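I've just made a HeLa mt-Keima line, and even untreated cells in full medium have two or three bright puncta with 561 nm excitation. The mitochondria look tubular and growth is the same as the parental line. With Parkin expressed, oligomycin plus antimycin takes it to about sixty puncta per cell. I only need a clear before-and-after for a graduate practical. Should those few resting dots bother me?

No, two or three puncta are normal. HeLa cells have a little basal mitophagy even without Parkin, and Keima resists lysosomal degradation, so those events stay visible. Going from three to sixty is an excellent result for a practical.

For the class:

1. Image live, because fixation destroys the pH gradient that Keima reports.
2. Set the 440 or 458 nm and 561 nm channels on a treated dish, avoiding saturation, and keep those settings throughout.
3. Use Parkin-expressing cells for both vehicle and treatment, and start your usual incubation ahead of the session.

Have students count puncta in about twenty cells per condition, and point out the resting dots as basal turnover.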